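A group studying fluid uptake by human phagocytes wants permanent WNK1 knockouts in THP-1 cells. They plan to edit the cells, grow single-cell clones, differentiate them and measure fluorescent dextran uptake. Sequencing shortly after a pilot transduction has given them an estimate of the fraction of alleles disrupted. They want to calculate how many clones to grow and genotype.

A clone is counted only if its founder survives to make a colony. Let f be the fraction of founders with every allele disrupted, and s their chance of forming colonies relative to other cells. The null frequency among colonies is then

p = fs / (fs + 1 − f).

Among n independent clones, the chance of at least one null is 1 − (1 − p)^n.

Planning from editing efficiency alone assumes s = 1. However, WNK1 loss promotes ion depletion and NLRP3 activation, which probably kills immortalized mouse macrophages during cloning. As s approaches zero, so does p, and extra plates achieve little.

The remedy is to raise s by starting with cells lacking NLRP3, ASC or caspase-1. In such mouse lines p is roughly 0.2, so 30 clones should supply about six nulls.

THP-1 cells have this inflammasome, but the same barrier in human cells is an extrapolation. Edit an ASC-deficient derivative alongside the original, verify nulls by sequencing and immunoblot, and estimate p for each. If the pathway must remain, use Cre to delete floxed alleles in already expanded cells, which removes colony formation from the problem.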